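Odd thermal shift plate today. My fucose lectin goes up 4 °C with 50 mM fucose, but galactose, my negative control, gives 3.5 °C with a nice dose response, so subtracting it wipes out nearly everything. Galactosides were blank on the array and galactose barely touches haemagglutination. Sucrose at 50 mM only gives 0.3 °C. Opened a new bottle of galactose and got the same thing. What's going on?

My best bet is that free galactose really binds, possibly at its own site, so don't subtract it. Arrays tether sugars through the anomeric carbon, missing pockets that bury it, and haemagglutination inhibition only reports on sites holding the red cells. A sugar can fail both yet bind as tightly as fucose. Report shifts against buffer alone, with sucrose as a provisional negative control.

One plate should narrow it down:

- Titrate all three sugars from 0.1 to 100 mM. Galactose shifting about as early as fucose, despite inhibiting poorly, suggests a separate site.
- Add galactose to near-saturating fucose. Little extra shift suggests a shared site, while additivity suggests a second site or nonspecific effect.
- Try both methyl galactosides and glucose. If all are blank, binding needs free galactose. If only glucose shifts, it may bind too, or there's a reducing sugar effect during heating.

If it's still ambiguous, run galactose ITC with and without 50 mM fucose in both cell and syringe. Binding at an independent site should persist.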